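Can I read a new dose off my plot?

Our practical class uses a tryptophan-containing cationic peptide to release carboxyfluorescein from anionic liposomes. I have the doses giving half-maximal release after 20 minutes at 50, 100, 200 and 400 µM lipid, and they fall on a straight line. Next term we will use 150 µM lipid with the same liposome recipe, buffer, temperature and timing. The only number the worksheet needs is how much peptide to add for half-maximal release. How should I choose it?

Best answer: Read the dose from your line at 150 µM, using dose = intercept + slope × lipid concentration. Such lines cause trouble when their slope and intercept are turned into bound peptide or a partition coefficient. Those values are only apparent, and establishing actual binding takes a separate measurement, such as resolving tryptophan spectra into free and bound bands. Your worksheet asks only for a dose giving the same leakage, which is exactly what the line describes. You are also within your measured range under unchanged conditions, so go ahead.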